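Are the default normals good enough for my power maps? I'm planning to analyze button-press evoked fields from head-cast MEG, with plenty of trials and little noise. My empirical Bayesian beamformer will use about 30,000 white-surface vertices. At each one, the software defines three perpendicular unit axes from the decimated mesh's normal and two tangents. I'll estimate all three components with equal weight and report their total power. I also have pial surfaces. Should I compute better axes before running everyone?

A dipole's direction determines its field pattern, so fixing that direction restricts what a model can fit. With fixed white-surface dipoles in recordings and inversions like yours, vectors joining paired white and pial vertices improve fit, while finer normals hardly help.

You, however, are estimating all three components with equal weight. Rotating those axes spans the same possible currents and leaves the sum of their squared components unchanged. Your normals merely supply coordinates and place no constraint on total power. Keep the default axes and run everyone as planned.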